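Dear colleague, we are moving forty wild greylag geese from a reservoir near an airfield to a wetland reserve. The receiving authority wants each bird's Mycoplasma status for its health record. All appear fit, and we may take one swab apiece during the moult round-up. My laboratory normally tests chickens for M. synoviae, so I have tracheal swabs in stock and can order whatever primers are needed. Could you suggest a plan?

The main change from your usual work is to sample the cloaca. The trachea is right for M. synoviae in chickens, and you should keep using it there. Goose mycoplasmas, however, tend to occupy the cloaca and reproductive tract, including in fit wild birds. With airway samples you could enter many carriers in the records as negative, however broad your primers.

Before the round-up, ask permission to take a throat swab as well from some birds. The evidence for the cloaca is best in white-fronted and bean geese, thin in greylags, and drawn mostly from dead birds. Comparing your cloaca-only and throat-only positives will give you a local check. If permission is refused, stay with the cloaca.

On the day, use sterile synthetic swabs. Introduce each gently about 1–2 cm through the vent and twirl it in contact with the mucosa. Transfer it to a PCR-compatible preservative, hold it on cold packs, and freeze it at −20 °C or below before you go home.

In the laboratory, replace your M. synoviae test with a genus-specific 16S rRNA PCR. Add an internal amplification control, as these samples will contain faecal inhibitors. Order species assays for M. anserisalpingitidis, which has priority, and for M. anseris, M. anatis and M. cloacale, and apply them to every positive. A sizeable minority may match none. Keep those as positives and sequence their 16S products. Send a selection of the M. anserisalpingitidis samples for partial rpoB sequencing as confirmation.

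For the authority, list each bird's result and give the number positive out of the greylags tested, with any throat results shown separately. Warn them beforehand that positives are likely, and that finding DNA does not show that a goose is ill or will infect others. Should any bird develop respiratory signs, investigate that separately with airway samples.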